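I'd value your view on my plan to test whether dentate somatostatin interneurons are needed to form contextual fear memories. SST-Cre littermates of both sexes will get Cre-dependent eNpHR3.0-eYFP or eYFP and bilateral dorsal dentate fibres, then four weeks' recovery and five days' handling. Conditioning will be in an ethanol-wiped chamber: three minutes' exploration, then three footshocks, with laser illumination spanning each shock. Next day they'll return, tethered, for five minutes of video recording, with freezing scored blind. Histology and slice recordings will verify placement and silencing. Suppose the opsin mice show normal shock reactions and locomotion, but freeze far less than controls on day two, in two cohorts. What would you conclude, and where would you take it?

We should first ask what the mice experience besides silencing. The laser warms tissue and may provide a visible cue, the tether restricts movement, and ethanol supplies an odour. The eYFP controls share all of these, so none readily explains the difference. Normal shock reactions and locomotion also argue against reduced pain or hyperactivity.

Next we should ask whether a mouse that had learned would necessarily show it in this test. Silencing somatostatin cells disinhibits some granule cells just as each shock arrives, which probably favours their recruitment into the memory. On day two the laser is off, and the chamber alone may fail to reactivate them. The silenced state could even become the cue for shock. Either way, a stored memory would look absent, in both cohorts, despite perfect histology and slice recordings.

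I would therefore conclude only that natural recall is poor, and silence the same cells again in the same mice. We would record two minutes off, three on at training power and two off, in both the training chamber and a novel context, counterbalancing these with the laser-off test. Results differ between labs, so we need to check both settings. We would also add opsin mice shocked without light, to exclude freezing caused by silencing itself.

Reversible freezing confined to opsin mice trained with light would show that a fear memory formed. Low freezing throughout would support impaired formation or consolidation, without proving it.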